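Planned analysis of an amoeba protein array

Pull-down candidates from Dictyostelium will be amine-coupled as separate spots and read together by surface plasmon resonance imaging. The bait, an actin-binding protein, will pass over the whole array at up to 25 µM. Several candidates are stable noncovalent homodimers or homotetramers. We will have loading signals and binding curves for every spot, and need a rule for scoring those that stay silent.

Silent oligomers will be retested before scoring. In surface plasmon resonance, immobilized commercial glutathione S-transferase binds truncated prostacyclin synthase only after a brief pH pulse halves its signal. Should our candidates share this behavior, a single pass would discard real partners.

We will pulse a sparsely coupled array that includes an unrelated dimer, initially trying 10 mM glycine at pH 3 for 30–60 seconds. In running buffer, dimers should retain half their loading and tetramers a quarter. Spots missing those targets will be repeated with adjusted coupling or pulsing.

Bait and an unrelated protein will then be injected separately at 0.1–1 µM, or higher if needed. Comparable binding in either control will count as nonspecific, and continued silence will lower a hit's priority.

A reviewer may ask, "Do we actually know why the pulse makes that transferase bind?"

The cause is unsettled. Exposure of a site between subunits is likely, but partial unfolding could also make the protein sticky. We will therefore accept new, concentration-dependent binding only when a folded monomer made without pulsing also binds specifically.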